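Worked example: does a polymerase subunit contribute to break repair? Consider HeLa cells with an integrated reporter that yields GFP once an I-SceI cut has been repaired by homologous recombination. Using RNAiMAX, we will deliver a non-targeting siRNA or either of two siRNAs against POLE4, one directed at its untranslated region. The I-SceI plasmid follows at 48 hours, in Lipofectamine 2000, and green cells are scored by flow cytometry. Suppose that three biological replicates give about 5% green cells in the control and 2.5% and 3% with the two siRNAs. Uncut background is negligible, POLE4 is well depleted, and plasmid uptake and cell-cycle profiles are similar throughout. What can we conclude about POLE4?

The fall from 5% to 2.5% and 3% is a 40–50% reduction, so the question is whether anything besides POLE4 loss could produce it.

Each siRNA can also repress unintended transcripts through its seed sequence. That matters in this assay because recombination is sensitive to partial loss of factors such as RAD51, and a non-targeting control does not reproduce those sequence-specific effects. One siRNA could easily halve the signal this way. Assuming yours have different seeds, however, both would have to hit the pathway by accident, to a similar degree and without disturbing the cell cycle. That is possible, but less likely than an effect of their shared target.

The two lipid transfections also stress cells, which could reduce I-SceI delivery or the fraction in S and G2, when recombination occurs. However, the control receives the same lipids, and explaining a near halving would require a substantial difference in uptake or cell-cycle distribution. You measured both and found them similar. Negligible uncut background also argues against reagent-induced autofluorescence being scored as repair.

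You can reasonably conclude that POLE4 supports efficient homologous recombination at this break in HeLa cells, with depletion lowering reporter repair by about 40–50%. This does not establish that it acts directly at the break, since it could work through its partner POLE3 or through chromatin handling. To strengthen the assignment, express the POLE4 coding sequence without its untranslated regions alongside the siRNA targeting that region. I would expect green cells to return towards 5%.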